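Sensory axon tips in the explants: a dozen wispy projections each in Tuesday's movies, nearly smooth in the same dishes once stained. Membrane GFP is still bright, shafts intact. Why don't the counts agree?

Most likely the filopodia were lost during fixation. They are thin, actin-based structures that fixative may stabilise poorly, and they can retract or break within seconds of cooling, rinsing or exposure to the air surface, while the shafts survive. Bright membrane GFP makes a simple labelling failure less likely.

Skip the PBS prewash and fix at 37°C. Gently add an equal volume of warm 8% paraformaldehyde with 8% sucrose in PBS or cytoskeleton buffer to the medium at the dish edge, giving 4% of each, and leave it for 15 minutes. Keep the explants submerged at every exchange. If tips still collapse, include 0.1 to 0.25% glutaraldehyde, then quench with fresh 0.1% sodium borohydride, checking that your antibodies tolerate it. Even this may not save the thinnest projections.

The next possibility is damage during staining. Detergent extracts membrane and can strip the GFP from fine projections while thicker shafts stay bright. Use 0.1% Triton for only three to five minutes, avoid methanol, and add fluorescent phalloidin to reveal any remaining actin cores.

The counting may also differ. A movie accumulates transient projections, and movement makes faint ones easier to see. Compare a single live frame with a short fixed z-stack using the same objective and pixel size, exposing for the filopodia even if the shafts saturate.

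To separate these, follow a few tips in one dish, imaging just before fixation, during it, after washing and after permeabilisation. The step where they vanish is the one to change. If they are already smooth beforehand, suspect cooling or light damage since the movie. Before trusting the revised protocol, divide the fixed count by the live count for the same tips in each experimental group, since losses may differ. Should preservation remain unreliable, take your counts from single live frames and use the stain only for protein localisation and overall axon shape.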